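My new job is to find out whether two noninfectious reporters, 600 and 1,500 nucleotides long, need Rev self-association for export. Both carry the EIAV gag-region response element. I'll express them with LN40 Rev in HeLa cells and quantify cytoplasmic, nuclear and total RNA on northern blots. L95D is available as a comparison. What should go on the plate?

I could wrongly call both reporters dependent if I rushed in with L95D. It also loses nuclear localization in human cells, and even short mat RNA, which copes with poor multimerization, fails with it.

E109K localizes normally, so I'll use that, alongside wild type and no Rev. Its deficit grows on longer transcripts without a universal threshold, meaning neither reporter can stand in for the other. I'll blot both, plus mat, and assign dependence to each only if E109K lowers its export clearly more than it lowers mat's.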